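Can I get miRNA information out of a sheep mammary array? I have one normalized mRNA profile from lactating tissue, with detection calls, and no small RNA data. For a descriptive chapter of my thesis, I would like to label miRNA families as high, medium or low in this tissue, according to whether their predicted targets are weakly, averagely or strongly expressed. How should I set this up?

Your data support two labels, "candidate active" and "no detected repression". Lowered targets suggest an abundant miRNA, but miRNAs with raised targets are not detectably scarcer than those with unshifted targets. Your medium and low classes should therefore be merged.

The likely reason is that many miRNAs in the unshifted class are already too scarce to repress measurably, so being scarcer changes little. Raised target sets also tend to have long, GC-poor 3′UTRs. Their position may reflect the genes themselves, although that cause is unproven.

Here is how to find the candidates.

1. Keep the genes called present and take log expression.
2. Assign conserved seed-match targets from TargetScan, using human orthologs where necessary.
3. Merge miRNAs that share a seed, and retain families with more than 50 expressed targets.
4. Pool all expressed predicted targets as your background.
5. Test whether each family's targets lie below that background, with both a one-sided Wilcoxon rank sum test and a one-sided Welch t-test.
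6. Divide each family's number of targets below the background median by its number above, and rank these ratios from largest to smallest.
7. Take the families with p < 0.1 in each test and a similar number of top ratios. Keep those on at least two of the three lists.
8. Repeat with random target sets and an independent mammary profile, and compare 3′UTR length and GC content among lowered, unshifted and raised sets.

This is a permissive screen with modest accuracy. It misses some abundant miRNAs, flags some scarce ones, and cannot distinguish family members or see purely translational repression.

Its support comes from mouse and human, so check some sheep miRNAs by RT-PCR. Compare the lowered and raised groups separately with the unshifted group, because the lowered group alone could produce an overall correlation that seems to justify all three labels.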